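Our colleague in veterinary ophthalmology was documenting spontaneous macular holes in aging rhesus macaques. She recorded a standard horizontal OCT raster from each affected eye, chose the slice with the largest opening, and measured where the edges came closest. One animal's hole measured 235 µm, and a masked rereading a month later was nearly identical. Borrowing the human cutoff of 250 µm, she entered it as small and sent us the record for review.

Macular holes are often oval, and their long axes can point anywhere. In people, about three in four are widest away from the horizontal. Because minimum linear diameter means the tightest gap in the widest meridian, standard horizontal rasters run some 50 µm low in human eyes. This animal is only 15 µm under the cutoff, so the hole may well be medium.

Her rereading shows consistency, but both readings share the same slice direction. A denser raster would probably recover only part of any shortfall.

We recommend about 24 radial sections at the next examination, centered by hand and repeated if decentered. She should view them at 1:1 µm, identify the widest meridian, and measure its tightest gap parallel to the pigment epithelium, excluding any operculum.

Meanwhile, the record should read "235 µm, horizontal raster, approximate lower bound, possibly medium." The human offset is itself weakly established and may not transfer to macaques. She can estimate her own by scanning affected eyes both ways and averaging radial minus horizontal widths.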